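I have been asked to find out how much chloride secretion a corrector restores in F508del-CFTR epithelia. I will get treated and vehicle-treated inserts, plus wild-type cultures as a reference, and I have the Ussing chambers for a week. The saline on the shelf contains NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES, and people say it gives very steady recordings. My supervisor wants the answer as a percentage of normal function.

Before I book anything else, I need to fix that saline, because it has no phosphate. Corrected F508del channels give much less current without it. With lumacaftor, I could see only a quarter to two-fifths of the current I would otherwise get. My instinct is that the wild-type reference will cancel a buffer effect, but wild-type current does not fall, so the entire loss would end up in my percentage. Steady traces would not warn me, and phosphate in the growth medium would not protect me.

So both baths get 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. That brings in 4.9 mM potassium, which I will take out of the KCl. I will keep calcium and phosphate in separate stocks, set pH 7.4 at 37°C after mixing, and look for precipitate.

The enhancement also needs apical sodium. If I want a chloride gradient, I will make it with sodium gluconate, and in airway cells I will silence sodium channels with amiloride.

All three groups will see identical solutions. My readout, I, will be the current blocked by CFTRinh-172, since a forskolin response misses any CFTR that is already active. I will report 100 × I(corrected)/I(wild-type), with the vehicle value beside it.

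The evidence for all this is narrow, and the best phosphate concentration is unknown, so I should check my own cells. I will run matched inserts with and without phosphate at equal potassium, chloride and pH. I expect I(with)/I(without) to be above one for corrected cells and near one for wild-type. For an early look, I can add pH-matched phosphate apically to a phosphate-free chamber, allow about ten minutes, and apply CFTRinh-172 to separate CFTR current from phosphate transport current.

Any old values from the shelf saline get labeled as phosphate-free and probably low. I will remeasure those we need, since no single multiplier can be trusted across protocols.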